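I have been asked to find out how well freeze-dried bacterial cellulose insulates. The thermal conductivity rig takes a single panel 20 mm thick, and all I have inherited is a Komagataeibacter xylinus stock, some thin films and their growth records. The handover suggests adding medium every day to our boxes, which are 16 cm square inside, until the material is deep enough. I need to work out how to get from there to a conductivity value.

I should grow each panel anchored in stainless steel mesh, fastened rigid and level where the inoculated medium first meets the air. Gentle feeding alone is unreliable, because even a millimetre a day can drown a floating pellicle and start a separate one. I would then be measuring heat flow through loose sheets and the gaps between them.

I will order a weave with 1 mm holes. I am tempted by 0.2 mm for a cleaner face, but the cellulose would not grow in and attach. With 2 mm, I would tear more away at harvest. The support for that size is only qualitative, so I will check grip and residue in a spare box.

Once the first pellicle is established, my daily top feed is 0.1 × 256 square centimetres, or 25.6 mL. I will budget a month, since I expect somewhat less than a millimetre daily. Before drying, I will wash each panel and cut through an edge to confirm bonding. I must also report density, because this material dries less dense than ordinary static cellulose.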